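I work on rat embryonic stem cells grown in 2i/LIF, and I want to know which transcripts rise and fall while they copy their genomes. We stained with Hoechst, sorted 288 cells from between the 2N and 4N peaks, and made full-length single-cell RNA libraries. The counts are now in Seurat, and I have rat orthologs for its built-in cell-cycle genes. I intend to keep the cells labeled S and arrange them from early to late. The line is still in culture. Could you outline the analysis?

Do not filter on the S label, because you could lose most of your correctly sorted cells. Seurat assigns G1 whenever its S and G2/M scores are both negative, without any positive evidence. Independent scores centered on zero would put a quarter of cells there, but the control genes are only coarsely matched for expression, and both scores can fall below zero in most cells. In S-phase mouse stem cells, expect over half to be called G1, with the scarce S calls marking early S and the G2/M calls marking late S. The suspected cause is a mismatch with markers from human tumors, which ortholog conversion cannot repair.

Progression markers transfer poorly, so derive your own:

1. Sort fresh cells across S-phase, along with G1 controls. Lyse each with carboxylic acid magnetic beads, which hold the chromatin, and use the supernatant for full-length RNA-seq.
2. Amplify the DNA and sequence about four million reads per cell. Count reads in 40–80 kb bins, or wider ones if coverage is sparse. Correct against the G1 controls and call replicated bins with a two-state hidden Markov model.
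3. Exclude X, abnormal chromosomes and blacklisted regions, then calculate 100 × replicated bins / analyzed bins. Keep cells scoring 10–90%, since the extremes are hard to resolve.
4. Fit each gene's log expression against this score with a generalized additive model. Keep genes passing a false discovery rate of 0.01–0.05 with TPM of at least 1 in at least 20% of cells.
5. Build a diffusion map from those genes and check that it follows replication. Then order your original cells, confirming that Plk1 rises along the trajectory.

The evidence is thin and does not cover rats. Tabulating the default labels against your sort records will show how much your line is affected.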